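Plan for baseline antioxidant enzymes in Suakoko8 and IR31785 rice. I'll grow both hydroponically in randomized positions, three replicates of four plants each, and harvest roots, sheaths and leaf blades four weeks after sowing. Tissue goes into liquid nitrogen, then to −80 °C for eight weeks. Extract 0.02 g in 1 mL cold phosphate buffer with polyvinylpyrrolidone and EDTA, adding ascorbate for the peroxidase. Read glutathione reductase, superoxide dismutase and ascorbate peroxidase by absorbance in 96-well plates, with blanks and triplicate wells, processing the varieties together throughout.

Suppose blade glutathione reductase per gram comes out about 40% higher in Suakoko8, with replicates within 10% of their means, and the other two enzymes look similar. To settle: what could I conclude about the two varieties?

My first question is whether eight weeks in the freezer could create this gap. Starting from equal activities, IR31785 would have to retain nearly 30% less of its glutathione reductase than Suakoko8. That seems implausible for essentially the same, fairly robust enzyme in snap-frozen tissue held at −80 °C and processed side by side. Ascorbate peroxidase is the fragile one, but its main weakness is extraction without ascorbate, which the plan covers. I don't see storage creating or hiding a sizeable difference.

Next I consider the denominator. Blades with less water or more extractable protein would give more activity per gram. But that would need to be a difference of about 40%, and it should lift superoxide dismutase and ascorbate peroxidase too. Their similarity argues against a general concentration or extraction effect. The gap is also well beyond the replicate scatter, since even the lowest Suakoko8 value, at 1.26 times the IR31785 mean, would exceed the highest IR31785 value, at 1.10.

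I would conclude that four-week-old Suakoko8 has about 40% higher baseline extractable glutathione reductase activity per gram of blade under these hydroponic conditions, with no evident difference in the other two enzymes. That suggests a greater capacity to regenerate reduced glutathione. Whether it produces greater flux in the leaf or better stress tolerance is a separate question, but the varietal comparison stands, and I would run it as planned.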